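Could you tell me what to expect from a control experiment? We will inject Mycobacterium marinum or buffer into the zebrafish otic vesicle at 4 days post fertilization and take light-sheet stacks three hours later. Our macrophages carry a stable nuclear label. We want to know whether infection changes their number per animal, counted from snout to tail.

Touching macrophages are often mistaken for one cell, but your nuclear label should keep them distinguishable.

You are also counting cells while they relocate, which causes trouble if they come to rest beyond the region being scored. At 4 days, macrophages enter the infected vesicle less readily than at 3 days and cluster around it, so an interior count understates recruitment. Your question, though, concerns the whole animal. A macrophage adds one to that total on either side of the ear's wall.

I would expect similar totals in both groups, since over three hours the response mainly redistributes existing cells. Go ahead with the snout-to-tail counts and compare the groups as planned.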